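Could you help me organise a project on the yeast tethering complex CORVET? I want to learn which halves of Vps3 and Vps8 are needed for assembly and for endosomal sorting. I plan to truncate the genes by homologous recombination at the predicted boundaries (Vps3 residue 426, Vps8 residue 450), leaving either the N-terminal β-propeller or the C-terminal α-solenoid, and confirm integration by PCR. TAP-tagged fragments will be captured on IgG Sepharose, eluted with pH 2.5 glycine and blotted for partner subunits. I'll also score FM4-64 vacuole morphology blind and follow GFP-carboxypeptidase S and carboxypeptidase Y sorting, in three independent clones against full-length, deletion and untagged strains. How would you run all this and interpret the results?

My first thought is that a fragment could be unstable, which PCR cannot reveal. But each carries TAP, so the pull-down blots will show it. A twofold shortfall is manageable by normalising to bait, whereas a tenfold loss would make a negative uninterpretable. Cutting between predicted domains makes wholesale loss less likely.

With roughly 20 kDa of tag, I expect baits around 70 to 115 kDa, overlapping the core subunits at roughly 80 to 120. Acid elution leaves protein A attached, and it binds antibodies, so I'd identify bait bands on a blot without partner antibody. The beads should have ample capacity for such scarce proteins.

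I'd go ahead, keeping the native promoter and a start codon for the C-terminal fragments and confirming that tagged full-length proteins behave normally. I'd blot inputs and eluates for bait, Vps11, Vps16, Vps18, Vps33 and the other CORVET-specific subunit. I expect the solenoids to assemble and the propellers alone to fail. Assembly with GFP-carboxypeptidase S outside the vacuole lumen, secreted carboxypeptidase Y or abnormal vacuoles would give that propeller a role beyond assembly. Normal sorting would make it dispensable alone, so I'd then combine both propeller deletions to test redundancy.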